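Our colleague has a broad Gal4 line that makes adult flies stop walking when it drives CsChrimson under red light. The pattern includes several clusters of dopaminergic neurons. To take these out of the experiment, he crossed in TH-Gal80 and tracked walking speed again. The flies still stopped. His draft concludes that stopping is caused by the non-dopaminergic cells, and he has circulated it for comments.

The conclusion requires that the dopaminergic cells have lost CsChrimson, and the name TH-Gal80 cannot establish that. Each cell needs enough Gal80 to block this particular driver. A promoter from another gene active in the same cells may supply more.

First, combine the driver and TH-Gal80 with UAS-mCD8-GFP, and stain adults of the tested age for GFP and tyrosine hydroxylase. Inspect each cluster in the brain and nerve cord against a preparation without Gal80. Protected cells will contain the enzyme but no GFP, and the other driver cells should stay green.

If double-labeled cells remain, list their other markers, such as DAT and Ddc, and put any obtainable Gal80 lines for those genes through the same staining. Choose by suppression in the clusters most likely to affect walking. Check coverage too, since Ddc is also expressed in serotonergic neurons and could remove intended targets. None of these alternatives can be assumed better beforehand.

Then repeat the tracking with each candidate, without Gal80, and with parental controls. Until then, residual activation of dopaminergic neurons remains a possible explanation for the stopping.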